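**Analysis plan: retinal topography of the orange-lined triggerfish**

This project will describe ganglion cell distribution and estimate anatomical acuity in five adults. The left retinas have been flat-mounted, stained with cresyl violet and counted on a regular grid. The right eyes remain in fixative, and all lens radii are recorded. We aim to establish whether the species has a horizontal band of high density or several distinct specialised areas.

Staining will be assessed before any map is interpreted. Residual vitreous can weaken staining along the meridian, fragmenting a streak and lowering its peak perhaps two- to threefold. Plausible peripheral counts and agreement among fish will not qualify as validation, because every mount could share this central fault.

We will compare meridional with peripheral staining and record faint areas as missing. Wherever they overlap the likely streak, we will substitute the right retina, thoroughly cleared of vitreous. Because the bias is poorly quantified, no correction factor will be applied. Distinct areas will be reported only if they recur under even staining.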